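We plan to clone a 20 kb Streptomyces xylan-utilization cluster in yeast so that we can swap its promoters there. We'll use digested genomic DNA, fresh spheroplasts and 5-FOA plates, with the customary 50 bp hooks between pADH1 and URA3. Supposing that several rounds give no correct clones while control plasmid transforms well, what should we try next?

Look at which parameter your design prevents you from adjusting. When two functions occupy one spot, the tighter size limit governs both, and it's easy to believe that improving one means sacrificing the other.

Your homology is trapped in a gap that takes about 130 bp. Hooks that short probably recombine poorly, so more rounds may give more blanks. Switching to long arms and abandoning 5-FOA would leave you sifting through mostly empty plasmids.

Move the homology and keep the selection. Put about 1 kb of the left boundary upstream of pADH1 and 1 kb of the right boundary downstream of URA3, both in genomic orientation. Replace the old hooks with a short linker containing a unique PmeI site, and cut there. Rejoined vector expresses URA3 and dies, while capture deletes the cassette. The evidence is limited, but this layout can recover clusters that short hooks miss, so rebuild before transforming again.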